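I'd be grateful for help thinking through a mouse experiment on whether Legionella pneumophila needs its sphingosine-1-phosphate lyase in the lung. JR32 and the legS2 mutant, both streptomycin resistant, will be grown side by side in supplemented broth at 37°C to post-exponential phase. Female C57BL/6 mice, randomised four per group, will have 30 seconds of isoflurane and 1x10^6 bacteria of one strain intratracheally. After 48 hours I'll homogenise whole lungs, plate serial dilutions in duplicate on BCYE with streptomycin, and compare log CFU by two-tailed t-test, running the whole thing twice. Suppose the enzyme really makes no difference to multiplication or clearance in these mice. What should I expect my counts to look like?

The balance between growth and killing sets the scale of your counts. In a permissive mouse, Legionella can increase roughly ten- to a hundredfold over two days. C57BL/6 macrophages, however, detect flagellin through NAIP5 and NLRC4, and post-exponential JR32 is flagellated, so replication is curtailed while neutrophils arrive. Could both strains be cleared so far that they match only at the detection limit? With a limit of roughly 100 CFU per lung, that would take a four-log fall, whereas little change to a two-log fall is more plausible by 48 hours.

Unequal live doses could also carry through to the final counts. With a rough between-mouse standard deviation of 0.3 to 0.5 log, four mice per group need a gap of about 0.5 to 0.9 log, or three- to eightfold, to reach significance. Cultures grown side by side to the same phase and adjusted alike should usually agree within about 1.5-fold, or 0.2 log. Delivery variation mostly adds scatter in both groups, so dose is unlikely to manufacture a repeatable difference. Plating the leftover inocula would document this cheaply.

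Expect overlapping, readily countable burdens for both strains, at a rough guess 10^4 to 10^6 CFU per lung, with individual mice differing severalfold. The group means should lie within a few tenths of a log, with no consistent significant difference across the two runs. That would correctly indicate no large role for LegS2 at 48 hours in this restrictive host, while leaving its role in permissive mice open.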